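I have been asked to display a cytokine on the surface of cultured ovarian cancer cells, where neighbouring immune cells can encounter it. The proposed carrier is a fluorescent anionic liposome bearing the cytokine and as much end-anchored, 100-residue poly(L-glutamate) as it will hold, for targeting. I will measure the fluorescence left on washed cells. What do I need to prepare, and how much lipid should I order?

The attachment needs settling before the order. In at least one ovarian cancer line, densely end-grafting this polymer cuts association to about a tenth of the bare-liposome level, despite similar charge. Adsorbing it over poly(L-arginine) gives about ten times the bare level. Choosing by polymer alone could therefore cost me a hundredfold in signal. I cannot write off all grafts, since lipid-anchored hyaluronan increases uptake in CD44-rich liver cancer cells, so I need a comparison with my own cells and cargo.

First, I will make three fluorescent, cytokine-bearing preparations: one without polymer, one grafted, and one coated with poly(L-arginine) followed by 100-residue poly(L-glutamate). Simply adsorbing poly(L-glutamate) onto cationic liposomes would save a step, but gives no gain over leaving them uncoated.

Next, I will apply each at 1 µg/mL lipid for 4 hours, wash, and read fluorescence. I will subtract background using untreated cells and cell-free wells given particles, correct for each preparation's brightness, and divide each coated value by the bare value.

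Anything that matches or beats bare needs no extra lipid. Anything far below gets tried at 3, 10 and 20 times the dose, because I do not know that adding more will recover the signal. For the dense graft alone, I will pencil in ten times the lipid. I would keep a weak graft only if I needed it, its signal rose in proportion to dose, and the cells stayed viable.

Finally, this readout counts surface and internal particles together, so I will check location by microscopy. Layered particles tend to remain outside while bare ones enter quickly, which suits cytokine display. I will avoid saturating doses and cores around 20 nm, since both let more layered particles in.

I am ordering poly(L-arginine) and making the layered liposome my lead candidate.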